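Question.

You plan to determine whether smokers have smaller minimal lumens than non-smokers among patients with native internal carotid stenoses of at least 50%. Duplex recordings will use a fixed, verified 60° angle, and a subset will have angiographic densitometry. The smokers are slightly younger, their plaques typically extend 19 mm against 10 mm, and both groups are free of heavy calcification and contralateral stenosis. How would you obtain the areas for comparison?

Model answer. Doppler angle is the usual concern, but it is fixed and verified in both groups.

More important is that area must be inferred from another quantity, in groups whose lesions differ in shape. If shape moves the reading independently, it will be credited to the property under study. Heat-set legume protein gels, for instance, can test soft in compression, probably because of air pockets, and be wrongly assigned a weak protein network.

Here the reading is velocity and the incidental feature is length. The direction has to be learned from patients, since viscous resistance suggests the opposite: beyond about 7 mm, longer lesions can give faster jets through equal openings. Nobody knows why. Velocity alone could therefore make the smokers look tighter with no true difference in area.

I would record total length L in millimetres, in diastole, in the view where it is greatest. In the densitometry subset I would fit peak-systolic velocity against length divided by area, starting from PSV = 0.31 × L/A + 2.02, with PSV in m/s and A in mm². Because other laboratories' results are mixed, I would verify on held-out patients that this improves on velocity alone. I would then solve for rough areas, flag velocities near or below 2.02 m/s as unusable, and check whether any group difference persists among lesions of similar length.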